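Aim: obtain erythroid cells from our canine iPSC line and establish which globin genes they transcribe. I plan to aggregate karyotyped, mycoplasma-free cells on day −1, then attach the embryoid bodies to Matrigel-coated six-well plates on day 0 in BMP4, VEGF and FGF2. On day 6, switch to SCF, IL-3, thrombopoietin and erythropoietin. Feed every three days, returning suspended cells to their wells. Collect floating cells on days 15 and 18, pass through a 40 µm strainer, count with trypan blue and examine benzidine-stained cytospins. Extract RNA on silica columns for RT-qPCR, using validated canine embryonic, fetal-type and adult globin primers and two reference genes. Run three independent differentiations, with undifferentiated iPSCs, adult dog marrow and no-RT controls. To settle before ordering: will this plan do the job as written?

I would start with whether the harvest can supply both microscopy and RNA. Yields from canine iPSCs may be modest, but suppose a plate gives roughly 100,000 floating cells. A cytospin might take 20,000, and the remainder, at a few picograms each, would provide something like 100 to 400 ng of RNA. That is enough for a small qPCR panel. Globin transcripts can number in the thousands per erythroid cell, so even a tenfold poorer harvest with a minority of erythroid cells should give a detectable signal.

Timing is the next possible weakness. Six days in BMP4, VEGF and FGF2 is reasonable for mesoderm and early blood-forming precursors, and a further nine to twelve days with SCF and erythropoietin allows several divisions and haemoglobin accumulation. FGF2 decays faster than a three-day feeding interval, which could reduce efficiency, but repeated dosing and signals within the embryoid bodies make outright failure unlikely. Returning suspended cells prevents feeding from discarding the product, and erythroblasts of roughly 10 to 15 µm will pass easily through the strainer.

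Could the readouts mislead? IL-3 and thrombopoietin will support other blood lineages, and myeloid peroxidase can react with benzidine. However, cytospin morphology and globin transcripts provide separate evidence of erythroid identity. Mixed populations would affect expression relative to the reference genes, but matter much less for establishing which globins are transcribed. Adult marrow may be negative for embryonic globin, yet the primers are already validated, while the no-RT and iPSC controls address genomic DNA and background expression.

Dogs also lack a distinct fetal haemoglobin of the human kind, but measuring a fetal-type transcript does not require one. Predominantly embryonic expression or incomplete enucleation would still answer your question, since you are not requiring mature adult red cells.

I would order and go ahead as written. I am reasonably confident that the plan can do the job, with line-dependent yield being the main remaining risk.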